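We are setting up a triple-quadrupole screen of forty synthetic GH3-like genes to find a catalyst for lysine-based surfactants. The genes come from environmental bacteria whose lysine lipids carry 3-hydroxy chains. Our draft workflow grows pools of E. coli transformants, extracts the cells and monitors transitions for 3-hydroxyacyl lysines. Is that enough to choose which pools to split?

A targeted trace arises only when the enzyme has met usable substrates and its product matches a transition you programmed. Your workflow could fail on both counts. Active GH3-like enzymes can make nothing detectable inside E. coli, and supplementing the medium may not help, since incoming fatty acids become acyl-CoA. They can also give much less signal with the mature lipid's hydroxy acid than with an unsubstituted one.

Make crude lysate reactions your primary screen. Add lysine, 5–10 mM ATP, 10 mM MgCl₂ and free fatty acid sonicated with Triton X-100, all in Tris at pH 8. Give every lysate parallel reactions with palmitate and the expected hydroxy acid. Hold them at 30°C for up to an hour, then extract the lipids.

Add transitions for the non-hydroxylated products. Each neutral mass equals the fatty acid plus lysine minus 18.011, putting protonated palmitoyl lysine near m/z 385.3. Pursue peaks that vector lysate lacks and that depend on ATP, magnesium and added acid.

These conditions rest on one ornithine enzyme, so check a few individual clones and several chain lengths before pooling.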